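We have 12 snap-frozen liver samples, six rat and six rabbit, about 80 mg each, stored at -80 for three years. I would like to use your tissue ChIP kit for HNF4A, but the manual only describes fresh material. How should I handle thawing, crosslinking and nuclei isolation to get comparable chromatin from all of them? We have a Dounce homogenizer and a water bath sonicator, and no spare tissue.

I would pulverize the tissue frozen and let it thaw directly in fixative, since thawing unfixed liver allows proteolysis and loss of binding. Three years at -80 is usually fine. Rehearse first on other snap-frozen liver, ideally from both species, to settle the shearing and check that the antibody recognizes rabbit HNF4A.

- Crush each sample under liquid nitrogen and keep half the powder frozen as a backup. About 30 to 40 mg is usually enough for one ChIP.
- Suspend the powder in 5 ml of room temperature PBS with fresh 1% formaldehyde and rotate for exactly 10 minutes. Quench with 125 mM glycine for 5 minutes.
- Spin at 2,000 g for 5 minutes at 4°C and wash twice in cold PBS. Use protease inhibitors from here on.
- Swell for 10 minutes in cold kit lysis buffer, then Dounce with about 10 loose and 15 to 20 tight strokes. Pass through a 100 µm strainer, check for free nuclei under a microscope, and pellet.
- Resuspend in the kit's shearing buffer and sonicate cold, testing 10, 20 and 30 cycles of 30 seconds on and 30 off in the pilot. Aim for 200 to 500 bp after reversing crosslinks. This needs a Bioruptor-type instrument, so if yours is a cleaning bath, borrow one or a probe sonicator.

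Process batches of two rats and two rabbits so that handling differences don't track with species. Use equal chromatin per IP, around 10 to 20 µg as DNA, and save 2 to 5% as input. Preclear all samples with protein A/G beads, because endogenous rabbit IgG can compete with your antibody for them.

Before sequencing, compare a known target such as the Apoc3 promoter with a gene desert by qPCR. If pilot enrichment is weak despite good shearing, try 2 mM DSG for 30 minutes before the formaldehyde, then retune the sonication and treat all twelve that way.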